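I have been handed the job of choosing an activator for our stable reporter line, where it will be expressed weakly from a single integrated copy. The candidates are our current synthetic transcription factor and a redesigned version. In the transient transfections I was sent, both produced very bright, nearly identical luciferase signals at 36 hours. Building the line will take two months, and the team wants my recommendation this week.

Normally I would call this a tie, but prolonged overexpression can saturate the reporter and conceal a severalfold gap that would matter at single copy. Before choosing, I will read both at about 9 hours and titrate at 24 hours, doubling from 6 ng per well of a 24-well plate with reporter and total DNA unchanged. I will compare inductions over matched neutral controls, checking that protein levels agree. The best hour is unproven here, so only conditions where both signals exceed background and keep rising will count.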